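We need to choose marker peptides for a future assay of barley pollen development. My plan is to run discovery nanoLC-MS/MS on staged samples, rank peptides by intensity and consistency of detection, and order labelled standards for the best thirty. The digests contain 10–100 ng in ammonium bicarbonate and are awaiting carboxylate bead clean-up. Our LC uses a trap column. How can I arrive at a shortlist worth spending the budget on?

Secure recovery before ranking anything, or good markers may drop out through handling alone. Mixed-length polyethylene glycol (PEG), introduced before clean-up, can turn a net loss into a gain. An SDS carrier could distort your ranking, because smaller samples tolerate less: at 10 ng, 1% leaves only about a quarter of identifications.

Prepare aqueous PEG at 2% overall, divided evenly among sizes 200, 400, 600, 3000, 4000 and 8000. Use 0.75 µL per 14.25 µL digest to reach 0.1%. Since the optimum is unsettled, test this, 0.01% and none on spare clean digest, three times each against unprocessed aliquots. Apply the lowest fully effective level to every stage.

Each sample then receives 6 µL washed beads (50 µg/µL, hydrophilic and hydrophobic 1:1) and 399 µL acetonitrile. Mix, incubate for 5 minutes and separate magnetically for 2. Perform two 500 µL acetonitrile washes and two 54 µL elutions with 2% acetonitrile. Following 10 minutes at 20,000 × g, concentrate and acidify the supernatant, adding PEG 20,000 to 0.001%.

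Now rank protein-specific peptides by stage difference, signal and reproducibility, and retain this preparation in the final assay.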